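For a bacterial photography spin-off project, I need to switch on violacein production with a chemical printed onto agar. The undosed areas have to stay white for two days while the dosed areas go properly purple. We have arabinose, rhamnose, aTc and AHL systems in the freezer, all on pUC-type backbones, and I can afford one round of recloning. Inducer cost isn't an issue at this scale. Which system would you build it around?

I'd use rhamnose, and spend the recloning on moving off pUC. Violacein is stable and made enzymatically, so even a small leak accumulates into visible colour over two days. The rhamnose promoter is usually the tightest of your four, and its slow response hardly matters here.

1. Put vioABCDE under PrhaBAD on a p15A backbone, with rhaS and rhaR included and a strong terminator upstream. Build a pSC101 version in parallel if you can, as insurance against leak. Keep good RBSs so the dosed areas get dark.
2. Recover and maintain the clones with 0.2% glucose to keep the pathway off, since producers grow slowly and nonproducing mutants take over. Sequence the whole plasmid.
3. Wash the cells and spread a dense lawn, or embed them in a thin soft-agar overlay, since the pigment needs oxygen. Start with M9 containing glycerol, casamino acids, any strain supplements and about 1 mM tryptophan, which gives a paler background than LB. Incubate at 25 to 30°C.
4. Before printing, spot 1 µL each of 0.2, 2 and 20% rhamnose on plates containing 0, 0.02 and 0.1% glucose. Include undosed plates, and choose the best contrast at 48 hours. A little glucose suppresses early leak, but too much blocks induction.

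Expect blur to be your next problem, because sugars can diffuse a centimetre or so in two days. Use well-dried plates and tiny volumes, and print onto a lawn that has already grown for several hours. A host that eats rhamnose can sharpen the edges by consuming stray inducer, though it needs a higher dose. Once the picture looks right, photograph and refrigerate it.

Arabinose on the same backbone is my second choice, and is better if rhamnose gives only lilac or you need faster colour. I'd consider aTc only if glucose repression is a nuisance and the plates can stay dark. AHL is the poorest fit as it stands, because it tends to leak and traces spreading outward will induce the background. If you do use it on pUC, give a strongly expressed receptor a very weak RBS such as B0033, since excess receptor activates without ligand. You'd need more AHL, and it may still not stay white for two days, so check undosed plates first.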